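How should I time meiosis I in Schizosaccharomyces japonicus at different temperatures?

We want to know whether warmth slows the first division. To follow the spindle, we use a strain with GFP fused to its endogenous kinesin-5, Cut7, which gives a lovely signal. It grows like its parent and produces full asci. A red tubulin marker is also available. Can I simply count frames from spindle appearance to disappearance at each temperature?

Your clock is attached to a motor that builds the spindle, so it could change the time you read. In S. pombe, motor fusions can be partly defective in meiosis I despite good growth and sporulation. Whether japonicus shares that sensitivity is not established, but you can check.

Put the red tubulin into both the fusion strain and its parent. At each temperature, record rich-medium mitosis, mating-medium mitosis and, above all, meiosis I. Use one stack per minute for three to four hours, continuing until the spindles disassemble.

Look specifically for monopolar or collapsing spindles, the signs of weak Cut7. Then compare assembly, metaphase and anaphase individually for duration, length, velocity and defect rate, since a total time can conceal opposing shifts. Twenty cells per group will catch big effects, but twenty clean ones still permit a failure rate around 15%.

Use the GFP timings only for phases that agree with the parent. For the whole division, the simplest course is to take your timings from the tubulin-only strain.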